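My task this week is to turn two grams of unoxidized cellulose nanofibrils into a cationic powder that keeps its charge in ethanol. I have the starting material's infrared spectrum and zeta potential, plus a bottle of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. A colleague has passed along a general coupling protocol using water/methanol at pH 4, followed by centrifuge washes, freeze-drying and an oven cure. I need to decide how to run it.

What would hold the silane in place during those washes? The protocol counts on the oven, but by then I will have discarded the supernatant. With condensation sluggish at pH 4, the silane would probably go with it, however generous my dose.

I will use pH 8 instead. The silane gets two hours in water at that pH before meeting the fibrils, and the final solvent will be about two parts water to one part methanol. I will supply about 60 mmol per gram of cellulose, as smaller doses are untested. Once I have rechecked the pH, the mixture will stir for a full day without heat. Water washing, freeze-drying and a mild cure at 110 °C for an hour come afterward.

I will accept the powder if an ethanol-washed sample has a positive zeta potential and shows bands near 2850 and 1467 cm⁻¹ against the untreated reference. Some aggregates are the likely price, so I will look for them by electron microscopy. My report will say "retained," since deposited polysiloxane would pass these tests too.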